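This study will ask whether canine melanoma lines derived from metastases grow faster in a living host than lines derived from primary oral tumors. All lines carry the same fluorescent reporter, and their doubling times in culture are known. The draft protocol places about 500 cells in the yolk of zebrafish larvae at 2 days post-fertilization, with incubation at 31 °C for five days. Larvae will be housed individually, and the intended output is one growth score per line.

Each line will first be imaged daily in a pilot comparing yolk with perivitelline injection at the same temperature. Cells that thrive elsewhere can remain static or regress in yolk, so a low endpoint score could merely reflect an unsuitable site. Findings are inconsistent across laboratories, and we will determine each curve directly.

Burden, B, will be projected area × mean fluorescence intensity, totaled across primary and secondary deposits and validated against known cell doses. Plots will show 100 × B(t)/B(0) by larval age and time after injection.

The main comparison will use a common site that supports growth. For lines that peak, the pilot will fix the peak day, and we will report growth as B(peak)/B(0) and persistence as B(final)/B(peak). One fitted rate would blend proliferation with loss. Other lines will receive B(final)/B(0).

Mouse B16 grafts can roughly double in yolk before falling abruptly at 5 to 6 days post-fertilization, a loss that dexamethasone prevents. Any drop here will prompt a comparison of vehicle with a tolerated dexamethasone dose. Rescue would suggest host immunity without identifying the cells responsible.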